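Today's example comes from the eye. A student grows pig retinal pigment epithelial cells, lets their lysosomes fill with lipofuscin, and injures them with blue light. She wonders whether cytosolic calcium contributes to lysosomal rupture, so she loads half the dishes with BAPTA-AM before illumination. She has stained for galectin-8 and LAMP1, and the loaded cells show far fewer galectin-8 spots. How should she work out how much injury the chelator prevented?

She cannot tell from those spots. Galectin-8 recruitment can itself require calcium leaking locally from the wound, so BAPTA-AM may erase the label while the lysosome stays broken. The evidence comes from macrophage phagosomes, so she must check her retinal cells by co-staining.

Her main marker should be galectin-3, whose recruitment survives chelation. She needs vehicle, BAPTA-AM and an equal concentration of the slower EGTA-AM, each illuminated and dark. Because galectin-3 favours extensive damage, she should choose an exposure giving a clear, unsaturated response with vehicle.

She then segments each channel independently and counts every galectin-3-positive lysosome per cell. For each treatment, she subtracts the dark mean from the illuminated mean, and compares those differences, paired by experiment. Galectin-8 gets its own graph, as a response to injury, including the share of galectin-3-positive lysosomes carrying it.

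If galectin-3 holds or climbs while galectin-8 vanishes, she should suspect failed recruitment. If both drop, or small holes matter to her, she should measure release of preloaded dextran before claiming protection.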